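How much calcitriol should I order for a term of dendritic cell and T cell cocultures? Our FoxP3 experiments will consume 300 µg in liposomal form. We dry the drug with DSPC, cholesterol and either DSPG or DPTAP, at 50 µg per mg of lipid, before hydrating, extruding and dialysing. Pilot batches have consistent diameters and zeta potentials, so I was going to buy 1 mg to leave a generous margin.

DSPC is the ingredient that breaks your budget. Combined with cholesterol and either charged lipid, it leaves roughly 2% of the calcitriol in the finished liposomes. Divide the amount needed by the fraction retained, and you would have to buy 15 mg. Switch to unsaturated DOPC, which retains around 60%, and 0.5 mg suffices before allowing for spare material. Diameter and zeta potential look similar either way, so your pilots have not confirmed loading. These yields reflect just one laboratory's work, so check a dialysed DOPC pilot by reversed-phase chromatography before ordering.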